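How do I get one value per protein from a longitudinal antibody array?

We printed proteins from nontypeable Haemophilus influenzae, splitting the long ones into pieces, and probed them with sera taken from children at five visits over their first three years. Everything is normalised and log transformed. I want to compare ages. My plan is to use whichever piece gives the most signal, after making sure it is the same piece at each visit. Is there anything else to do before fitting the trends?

Yes, check whether the pieces change together. Your safeguard misses an important case, in which one piece is already very bright at the first visit and never moves. It may have plateaued biologically or saturated the assay. It wins every time, and your score stays level even as antibodies to the rest of the protein develop.

1. Take one child and one protein, and calculate Pearson's r across the visits for each pair of pieces, using your log values. Repeat for everyone, then average over pairs and children. Individual correlations from five visits are too noisy to trust.

2. Use proteins near background as a reference. Pieces of a real antigen should usually agree better than theirs do, so flag any strongly bound protein that fails this comparison.

3. Draw each piece against age, and examine raw intensities for a ceiling. You are looking for a high horizontal line with moving lines below it. One responding piece among silent ones can also correlate poorly, but if it is unsaturated, your maximum is fine.

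4. Do not delete a piece just for being bright throughout, as it could be the main real response. If you can, run human monoclonals of unrelated specificity on the array. Lack of binding argues against a sticky spot.

5. If change is being masked, use score = (sum of the log signals of all k pieces)/k. Include the bright piece and keep the set fixed across ages. Proteins with one spot need no adjustment. When the other pieces rise by d beneath a flat leader, this score rises by d(k−1)/k, whereas yours would not move.

6. View the mean, maximum and separate pieces side by side. Averaging only lessens the masking, so if a protein still looks almost flat, also present its dominant region apart from the others.

The evidence for this problem is limited to one protein family, so diagnose before rescoring. If your pieces run in parallel, either score will tell much the same story.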